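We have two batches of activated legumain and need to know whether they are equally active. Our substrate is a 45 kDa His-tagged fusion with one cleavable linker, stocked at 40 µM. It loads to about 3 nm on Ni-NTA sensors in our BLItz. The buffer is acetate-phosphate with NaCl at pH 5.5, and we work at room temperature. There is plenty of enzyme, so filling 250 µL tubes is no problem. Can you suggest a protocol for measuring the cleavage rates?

Even with enzyme to spare, run the reaction in the 4 µL holder. In a tube at pH 5.5, a 3 nm layer can lose on the order of 0.001 nm/s simply because the tag lets go. That would inflate both rates and make the batches look more alike. A drop should hold the layer essentially steady, most likely by allowing detached substrate to bind again.

Set the shaker to 2200 rpm and make all washes and dilutions with the same chelator-free buffer.

1. Record buffer in a 250 µL tube for 30 seconds.
2. Dilute substrate to 14 µM and load from a 4 µL drop for 60 seconds, extending this if it has not saturated.
3. Clear unbound protein in a 250 µL tube for 60 seconds. A continuing downward slope is normal here.
4. Transfer to a new 4 µL buffer drop for 30 seconds. This is the crucial step, because it arrests the decline and gets the transfer shift over before enzyme arrives.
5. Put 4 µL of legumain in place of that drop.
6. Calculate −Δsignal/Δtime from about 2 to 10 seconds, shortening the window if it curves. Subtract the rate of a drop blank, which should be near zero. Do not use the slope from step 3 as a correction.

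Run a dilution series of each batch, then compare rates at equal enzyme concentration and equal loading within the proportional range. The tagged stub remains, so digestion will not return the signal to zero. Leave out cleavable blockers such as BSA, and use a solution assay if you later need kinetic constants.

The flat baseline has only been lightly tested, in buffer containing 2 M NaCl. Confirm it with your buffer and with fully inhibited legumain, using drops for less than five minutes. Persistently sloping blanks call for another capture chemistry.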